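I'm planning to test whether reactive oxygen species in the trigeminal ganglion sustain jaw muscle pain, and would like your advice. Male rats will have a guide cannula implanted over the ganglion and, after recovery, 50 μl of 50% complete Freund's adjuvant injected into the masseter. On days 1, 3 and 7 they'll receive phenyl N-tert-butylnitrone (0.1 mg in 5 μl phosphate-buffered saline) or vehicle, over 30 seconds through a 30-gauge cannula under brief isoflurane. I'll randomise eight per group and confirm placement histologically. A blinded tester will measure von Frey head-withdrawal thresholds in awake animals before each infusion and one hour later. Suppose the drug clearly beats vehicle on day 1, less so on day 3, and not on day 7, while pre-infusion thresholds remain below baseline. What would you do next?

My first thought is whether the infusions themselves could produce this pattern. Five microlitres is appreciable beside a ganglion of very roughly 10–20 μl, but fluid can escape around it, and any pressure should subside within minutes. Brief isoflurane also wears off in roughly 5–15 minutes, well before testing at 60. Both groups receive the same volume and anaesthetic, so neither readily explains the day 1 difference. Cumulative injury could mask a later benefit, but it would have to be substantial, and I would expect it to show as worsening pre-infusion thresholds, shifts after vehicle or damage on histology. With three fine-cannula infusions, I consider that unlikely.

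I also wonder whether the drug could be acting elsewhere or running out. The dose is roughly 0.3–0.4 mg/kg, against usual systemic analgesic doses of tens to a hundred mg/kg, so a systemic effect is implausible. The infusate is about 110 mM, which leaves millimolar concentrations even after fiftyfold dilution. It will clear quickly, but the dose and interval are identical each day, and day 1 shows that they suffice. Continued hypersensitivity on day 7 also means there is still something to reverse.

I would therefore read this as ganglionic reactive oxygen species contributing to early hypersensitivity, with later pain depending more on other mechanisms, such as central sensitisation. Next I would measure ganglionic oxidant levels on days 1, 3 and 7 against saline-injected controls, expecting an early rise that subsides. I would also confirm the day 1 effect with a chemically different scavenger such as tempol, since the nitrone has other actions, and include rats given their first infusion on day 7. If those rats also fail to respond, I would pursue the early mechanism, starting with oxidant-sensitive TRPA1 in masseter afferents.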